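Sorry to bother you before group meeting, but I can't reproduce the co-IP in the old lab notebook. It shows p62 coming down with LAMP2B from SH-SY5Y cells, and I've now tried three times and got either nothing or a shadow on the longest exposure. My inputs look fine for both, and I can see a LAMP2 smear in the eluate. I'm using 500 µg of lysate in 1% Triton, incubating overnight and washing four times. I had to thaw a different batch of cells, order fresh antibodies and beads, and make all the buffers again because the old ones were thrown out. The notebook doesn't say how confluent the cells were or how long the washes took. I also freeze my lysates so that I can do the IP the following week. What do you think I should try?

Try fresh, unfrozen lysate first, since freezing can break up weak complexes. Split one harvest into fresh and frozen halves to check.

- Shorten the IP to 2 hours at 4°C, use 1 to 2 mg of lysate, and wash three times quickly in 0.1% Triton.
- Check that your new antibody matches the old one and recognizes LAMP2B. A pan-LAMP2 smear could be mostly other isoforms. Some LAMP2B antibodies, such as ab18529, can also capture LAMP2A, so the old band might reflect LAMP2A binding. Blot your eluate for LAMP2A, and if present, confirm any p62 band in cells lacking only LAMP2A.
- Harvest at 70 to 80% confluence, and include a dish given 100 nM bafilomycin for 4 hours to build up lysosomal p62.

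If it's still faint, crosslink cells with 1 mM DSP for 30 minutes before lysis. Include IgG controls throughout, because p62 is sticky, and check whether the notebook had one. The original band may have been background.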